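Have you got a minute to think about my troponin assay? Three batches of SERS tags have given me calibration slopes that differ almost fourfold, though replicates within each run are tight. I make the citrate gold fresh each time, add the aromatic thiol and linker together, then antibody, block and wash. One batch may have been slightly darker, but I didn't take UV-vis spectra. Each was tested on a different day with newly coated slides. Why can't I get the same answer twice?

My best guess is that the tags are aggregating by different amounts. A few clusters can dominate SERS, which would fit the darker batch, and fresh gold adds variation in size and concentration. Reporter and linker also compete for the surface, so antibody loading may vary. However, tags, slides and day all changed together, so you can't blame the tags yet.

If you have leftovers, run all three on one slide batch with one set of standards, and measure each suspension's UV-vis and Raman spectra. Slopes that follow Raman brightness point to aggregation, reporter loading or concentration, with a red tail indicating aggregation. Different slopes at similar brightness suggest antibody loading or activity. If the slopes agree, look at the slides and standards. Ageing can blur this comparison, so also run one batch on two slide preparations.

For the next prep, use one large or bought lot of gold, add a fixed submonolayer dose of reporter before the linker, and match the finished tags by absorbance. If they are aggregating and your thiophenol has an electron-donating para group (methoxy, hydroxy or amino), try the electron-withdrawing nitro or cyano version, which preserves more of the charge that keeps citrate gold dispersed. Coat slides together, and make standards from single-use aliquots at −80 °C in a protein-containing diluent, since troponin degrades and sticks to tubes.

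Some drift will remain, so keep a calibration curve and a control sample in every run.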